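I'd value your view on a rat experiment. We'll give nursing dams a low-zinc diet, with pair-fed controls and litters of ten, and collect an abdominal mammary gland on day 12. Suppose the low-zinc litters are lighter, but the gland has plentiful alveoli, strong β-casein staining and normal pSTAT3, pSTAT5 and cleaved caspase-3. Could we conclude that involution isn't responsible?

Reduced appetite is what most reviewers would query, and your pair-feeding covers that.

My hesitation is that the conclusion covers more tissue than the observation does. When several sources supply one stream, any of them can dwindle while the one under inspection carries on.

A rat litter feeds from six gland pairs. Your result would leave five unexamined, so you might blame zinc-poor milk alone when secretory tissue had also been lost. Strong casein staining wouldn't establish adequate delivery either.

In mice, thoracic #3 glands can involute prematurely while the routinely sampled #4 glands of the same dam show normal markers. That comes from one mutant line and has no established cause, so for rats on your diet it is only a suspicion.

You could write "involution was not detected in the abdominal gland". To go further, inspect all six pairs, record teat use, and take a thoracic gland as well from each dam, plus anything shrunken. Keep them separate and run the whole panel against controls from the same position. Regional involution should appear as alveolar loss with higher pSTAT3, more cell death and lower pSTAT5. Move on to milk composition, ejection and maternal care only if both regions are normal.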